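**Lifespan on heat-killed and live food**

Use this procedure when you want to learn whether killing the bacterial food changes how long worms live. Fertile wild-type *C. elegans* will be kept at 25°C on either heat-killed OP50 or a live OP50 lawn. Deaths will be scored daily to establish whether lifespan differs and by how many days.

1. **Look at timing first.** Overlay Kaplan-Meier curves from existing records or one parallel pilot of about 70–80 worms per food. In these worms, live HB101 and HT115 extend mean life roughly 15% over OP50, yet logrank can overlook it because mainly early deaths change. Whether killed food acts similarly has not been established.
2. **Fix the primary test.** Choose generalized Wilcoxon if an early gap has mostly closed or reversed by about 75% mortality, because it weights early deaths most. Keep logrank if the gap lasts or appears late, since Wilcoxon discounts late deaths.
3. **Collect fresh data.** The curves that guided your choice cannot also confirm the result.
4. **Report both tests.** Add Kaplan-Meier means and ages at 75% mortality so that readers can see overall and later survival.
5. **Give a confidence interval for the mean difference.** A nonsignificant logrank result sets no limit on effect size. Equivalence takes replication and an interval excluding meaningful differences.

If no suitable curves are on file, schedule the pilot first.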